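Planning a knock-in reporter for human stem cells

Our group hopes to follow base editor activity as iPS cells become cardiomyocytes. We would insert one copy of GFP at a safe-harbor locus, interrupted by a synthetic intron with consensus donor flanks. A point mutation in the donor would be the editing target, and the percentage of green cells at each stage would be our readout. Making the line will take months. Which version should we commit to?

Best answer: Plan around a donor with both bases altered, chosen so that one edit yields a single mutant that still supports fluorescence.

Your point mutant might be on from the outset. For one mouse Vim intron with consensus flanks, no single donor substitution makes the plasmid dark in HEK293T or N2a cells. Two such donors also give signal from an integrated HEK293T reporter, so do not count on integration to protect you. Broad tolerance remains an open question for verified single copies and for other introns.

Before deriving final clones, make pilot knock-in pools of the parent, your point mutant, the double mutant and its expected edited product. Compare green percentage and intensity in triplicate without editor, using a marker to identify carriers and marker-only cells as background. The edited product matters especially, since it must be visible from one copy. Include probable bystander edits, as an exonic one can extinguish GFP.

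Keep the point mutant only if it stays dark beside a bright parent. Otherwise, commit to a dark double mutant whose edited product is clearly green.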